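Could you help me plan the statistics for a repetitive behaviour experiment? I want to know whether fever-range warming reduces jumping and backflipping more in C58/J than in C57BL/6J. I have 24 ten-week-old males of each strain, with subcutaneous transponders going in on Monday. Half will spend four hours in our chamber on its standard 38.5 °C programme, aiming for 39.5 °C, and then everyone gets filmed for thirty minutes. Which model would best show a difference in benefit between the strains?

You will want a strain-by-treatment interaction, but change the heating first. Your standard programme suits C57BL/6J and can be expected to push C58/J above 40 °C. An overheated mouse may stop jumping because it is unwell, and your model would score that as a benefit. C58/J needs a chamber about 5 °C cooler, even though its baseline readings will probably be lower.

1. Reserve two or three C58/J males for a pilot, no earlier than Thursday. Clear the adjustment and stopping rules with your veterinarian.

2. Start them at 33.5 °C. That value has not been widely replicated, so your own traces must confirm it. Do not start high and work down.

3. Log temperatures every five minutes while they are changing and at least every twenty once they are steady. Increase by 0.5–1 °C only following a plateau under target. Decrease when any mouse closes on 40 °C. Distress or a reading of 40.5 °C means immediate removal and cooling.

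4. Adopt the setting when all pilot mice sustain 39.5 ± 0.5 °C for four hours. Heat the strains separately, each at its own setting, with concurrent controls and balanced testing times.

5. Maintain roughly 30% humidity. Inject every mouse, heated or not, with 0.5 ml of saline at zero, two and four hours.

6. Bring the chamber down through 32 °C, 28 °C, 23 °C and room temperature, allowing twenty minutes apiece. Film only after baseline temperature returns and the short bout of extra grooming ends, since either chilling or grooming could displace jumping.

7. Score the videos blind, and fit the counts with a negative binomial model containing strain, treatment and their interaction. If C57BL/6J mice hardly jump, rely on the treatment contrast within C58/J.

Show the individual temperature traces and both settings, so readers can see that the strains received the same exposure.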